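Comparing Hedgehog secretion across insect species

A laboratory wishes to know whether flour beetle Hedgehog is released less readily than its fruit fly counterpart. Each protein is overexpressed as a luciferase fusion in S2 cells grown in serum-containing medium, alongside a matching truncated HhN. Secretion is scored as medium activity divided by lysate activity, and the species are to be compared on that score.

This score combines maturation with release. Hedgehog cleaves itself by reacting with cholesterol, which the host cells cannot synthesise. When serum supplies too little, precursor collects in the endoplasmic reticulum, and a poorly processed protein looks like a tightly anchored one.

All cultures should therefore receive water-dispersible cholesterol for five days before induction and throughout expression. Begin at 1×, or 4 µL of 250× concentrate per mL, and test 0, 0.5× and 2× alongside it, ideally with a carrier control. From lysate blots, determine f = processed/(processed + precursor). Use the lowest well-tolerated dose at which f plateaus for both proteins. Where supply was limiting, cleavage and full-length secretion increase, whereas HhN secretion does not.

Report the dose and f with each score. Dividing the score by f approximates release relative to mature protein, if both forms are equally bright and only the product escapes. It does not measure anchor strength. The benefit is known for fly Hedgehog fusions, so the titration must confirm it for the beetle protein.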